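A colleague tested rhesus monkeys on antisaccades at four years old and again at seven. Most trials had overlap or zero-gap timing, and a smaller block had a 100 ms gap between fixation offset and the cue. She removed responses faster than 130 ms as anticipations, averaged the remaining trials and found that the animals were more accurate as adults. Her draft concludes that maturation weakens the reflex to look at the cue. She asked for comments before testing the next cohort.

The averages cannot support that conclusion yet. Adults could score higher by waiting longer or forgetting the rule less often. The cutoff also removes the best evidence, because the cue's pull in macaques is strongest at roughly 100 ms.

Restore the fast trials first. For every monkey at each age, graph the fraction correct against the time from cue to saccade, using sliding 25 ms windows, and fit a function that can fall below chance. Compare when it climbs back to 75%, how far it dips and how much error remains once it flattens. Only that last quantity estimates lapses. Resample trials for confidence intervals.

Overlap and zero-gap trials yield few early responses, so the existing files may support only the plateau. For the next cohort, interleave plenty of 100 ms gaps and some 200 ms gaps, permit movement from fixation offset, and gather several thousand trials per animal and age.

Train to stable performance, since practice can mimic maturation. Results elsewhere are mixed, so look for the dip in each monkey before interpreting it.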